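Rapid Nanopore preparation is meant to turn bacterial DNA into a sequencing library quickly. Adding extra extract to reach the recommended mass can backfire, because one common elution buffer reportedly inhibits the reaction, possibly through its azide. Users therefore cap the extract volume.

Protease digestion of blood plasma also disappoints at high loading. Small solutes in the plasma, possibly salts, hold back cleavage even in dilute runs, and dialysis relieves this. In each case, more sample also means more of whatever hinders the next step.

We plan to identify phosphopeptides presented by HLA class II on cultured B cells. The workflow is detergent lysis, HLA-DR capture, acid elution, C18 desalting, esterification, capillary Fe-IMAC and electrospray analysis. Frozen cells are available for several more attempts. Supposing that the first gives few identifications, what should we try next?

Doubling the cells and detergent could repeat the error of adding more extract. The counterparts of the buffer and plasma solutes are detergents and polymers, which pass through C18 cleanup and probably suppress ionization in class I preparations. Suspect the same for class II before concluding that phosphopeptides are rare. Using less would sacrifice scarce target, and dialysis could lose it, so change the resin. C18 can drop hydrophilic peptides as well.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂ to keep DNA from obstructing the capillary.
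2. Spike the eluate with phosphopeptide standards, and divide it between C18 and a hydrophilic interaction (HILIC) tip.
3. Load and wash the HILIC tip in 90% acetonitrile/20 mM ammonium formate, pH 3. Elute with 50% acetonitrile/0.2% acetic acid.
4. Screen unenriched aliquots for polymer ladders.
5. Dry, esterify for two rounds of only 15 minutes, and enrich. Adopt HILIC if it gives weaker ladders, stronger standards and more identifications.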